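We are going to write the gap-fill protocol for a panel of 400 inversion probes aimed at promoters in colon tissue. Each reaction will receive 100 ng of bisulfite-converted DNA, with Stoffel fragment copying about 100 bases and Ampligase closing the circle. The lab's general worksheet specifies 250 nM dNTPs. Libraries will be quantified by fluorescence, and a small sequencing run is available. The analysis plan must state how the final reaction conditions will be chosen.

Insert-containing reads can make up less of a bisulfite capture library at 500 nM dNTPs than at 5–50 nM. Fluorescence cannot reveal this, as empty circles add signal too. Our provisional condition will therefore be 50 nM, with 16 hours of filling at 50 °C.

Since findings vary from lab to lab, we will sequence it against 5, 250 and 500 nM in duplicate. Reads with under five bases between the arms will count as empty. The protocol will specify the level with the best insert fraction and promoter coverage at equal depth, keeping 250 nM in a tie.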